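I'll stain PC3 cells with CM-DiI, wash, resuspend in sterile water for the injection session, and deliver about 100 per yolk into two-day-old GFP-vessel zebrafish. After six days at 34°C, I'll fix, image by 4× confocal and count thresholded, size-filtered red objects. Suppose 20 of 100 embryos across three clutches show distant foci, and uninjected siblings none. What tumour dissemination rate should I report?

The decisive step is resuspension in water. PC3 cells have no wall, so they swell and begin to rupture within minutes, and most will be dead or badly damaged over an injection session. CM-DiI remains in their membranes, so the injected material will still look brightly labelled. Fragments can enter the circulation or be carried by macrophages, and aggregates or dye-filled phagocytes can pass a size filter at 4×. This could readily produce distant foci in a fifth of embryos without any living tumour cells.

The uninjected siblings show that autofluorescence is not being counted. However, they received neither dye nor debris, so their zero says nothing about this much larger background. Some cells injected early might survive, but the images cannot identify them.

No tumour dissemination rate should be reported from this experiment. The observation is that 20% of embryos had distant red objects, most likely labelled debris or host cells containing it. Repeat with cells in PBS or serum-free medium, check viability at the start and end of the session, and inject labelled, killed cells as a comparator. Exclude embryos with immediate circulating signal, and confirm that distant foci are intact human cells using a human-specific stain.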